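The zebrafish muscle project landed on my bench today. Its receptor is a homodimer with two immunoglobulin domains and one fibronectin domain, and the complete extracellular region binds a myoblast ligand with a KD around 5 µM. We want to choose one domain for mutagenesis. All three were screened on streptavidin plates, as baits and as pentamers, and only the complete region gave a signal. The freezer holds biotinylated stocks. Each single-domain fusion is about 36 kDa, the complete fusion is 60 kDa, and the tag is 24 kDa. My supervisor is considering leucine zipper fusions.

Before ordering zippers, I should put all three failed domains on a surface plasmon resonance chip. That decision matters more than any instrument setting. Two blank orientations feel conclusive, but both use a fragment that may no longer dimerise, and both involve washing. Such a fragment can still show essentially full affinity when immobilised on a sensor. I cannot say whether renewed pairing or the lack of washes is responsible, and there is little evidence on how common this is. I already have the stocks to find out for these domains.

With 150 response units of tag on the streptavidin reference surface, molar matching calls for 150 × 36 / 24 = 225 units of each domain and 150 × 60 / 24 = 375 units of the complete region.

The ligand should be monomeric and come off the gel filtration column just before injection, or aggregates could flatter the affinity. Going tenfold either side of the known KD means 0.5 to 50 µM. I will collect equilibrium data at about 20 µl/min and kinetic data at about 100 µl/min.

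For analysis, I will subtract the tag trace and fit plateau response R against ligand concentration C as R = Rmax × C / (KD + C). The immobilised complete region sets my standard for KD and dissociation rate. One site per fragment predicts an Rmax of 225 × ligand mass in kDa / 36. Falling well below that with an unchanged KD would suggest that just a fraction is active.

Any flat domain gets another attempt at heavier loading, with the reference matched. Duplicate injections must overlap after regeneration, and I want the answer reproduced with new batches.

A domain that binds specifically and saturably with a KD near 5 µM becomes our mutagenesis target, though I could not claim that it works without dimerising. If all three fail again, I will look at their folding and oligomeric state. After that, the zippers and the two adjacent pairs would be worth making.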